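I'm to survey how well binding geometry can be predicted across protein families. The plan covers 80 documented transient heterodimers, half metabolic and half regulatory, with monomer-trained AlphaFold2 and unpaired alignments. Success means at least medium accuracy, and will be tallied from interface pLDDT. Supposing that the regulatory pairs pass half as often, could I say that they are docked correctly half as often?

I'd be counting confident answers and reporting them as right ones. If a predictor is hesitant about its approximate successes, any group rich in those gets undercounted. Should the regulatory models be mostly of medium accuracy, I could exaggerate the gap or even create it.

So that claim needs a better classifier. Interface energy can tell models of at least medium accuracy from misdocked models more cleanly than confidence can, probably because misdocked partners barely meet. I'll use Rosetta FastRelax with backbone and side-chain coordinate constraints and no ramping, then recount using InterfaceAnalyzer's REF15 cross-interface energy, passing about −16 Rosetta units or lower. Results from other labs are mixed, and energy depends on interface size, so I'll check both scores and their cutoffs on solved complexes from each group before comparing the tallies.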